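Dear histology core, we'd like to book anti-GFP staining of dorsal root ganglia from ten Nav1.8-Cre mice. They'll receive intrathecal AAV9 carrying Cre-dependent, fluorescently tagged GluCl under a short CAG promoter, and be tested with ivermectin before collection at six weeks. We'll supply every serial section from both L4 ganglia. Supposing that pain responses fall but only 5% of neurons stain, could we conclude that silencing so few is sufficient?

Dear colleagues, the usual objection would be that a few sections might miss a patch of positive cells, but your complete series answers it.

Your claim does, however, need the unlabelled majority to be truly negative. An assay working near its limit can't assure you of that, because it picks out the strongest cases and pools the weaker ones with the blanks. Any effect of the whole group is then credited to its visible members.

Your 5% could be just such a bright minority. With this route and construct, the tag can be too scarce in each neuron to score reliably by immunostaining, probably because it accumulates less on a membrane channel than as free protein. The observation is qualitative and the undercount unmeasured. Still, many more neurons might express GluCl, so the claim of sufficiency wouldn't stand.

We suggest booking RNAscope for the tag mRNA instead. Please send the construct details before culling so that we can confirm the eGFP probe match. We'll run positive- and negative-control probes on matching fixed cryosections, image at constant settings, and score 300 or more neurons per mouse against the negative-probe mean plus two standard deviations. The result will give neurons with mRNA for either subunit, without proving functional channels. Please also send ganglia from Cre-negative mice given the same viruses, so that we can measure leak.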